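Picture a tiny fork of DNA with a protein stuck on one strand. You add a helicase, see less unwinding, and blame a blocked path. But load the helicase before attaching the protein, and unwinding can be normal. The trouble was probably getting on.

Now picture counting a mild vaccine virus by the wreckage in a cell layer. Choose cells that hardly change when infected, and you miss real infections. Both assays demand an additional step, and its failure masquerades as inactivity.

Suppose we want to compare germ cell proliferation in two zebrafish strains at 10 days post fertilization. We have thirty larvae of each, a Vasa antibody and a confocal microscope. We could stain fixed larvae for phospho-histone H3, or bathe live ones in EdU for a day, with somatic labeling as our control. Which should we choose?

Ask which adds a hurdle for the living cell. EdU must be incorporated, just as the helicase must load and the infected cell must show damage. These germ cells can stay negative while multiplying, even with most somatic neighbors labeled. Poor incorporation is our best guess, and you would wrongly call both strains quiescent.

So choose the histone mark. You might expect a mitotic marker to be too sparse, but amplify with tyramide, score Vasa-positive cells stained across the nucleus, and roughly half or more of wild-type cells qualify. Treat that as a relative index. Since the EdU failure isn't universal among labs, check a few bathed wild types against rising germ cell counts before trusting any negative.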